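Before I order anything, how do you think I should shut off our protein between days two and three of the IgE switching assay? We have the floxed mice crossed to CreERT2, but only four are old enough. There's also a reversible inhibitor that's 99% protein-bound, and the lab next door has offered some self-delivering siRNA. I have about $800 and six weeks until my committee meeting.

Use the inhibitor, since it's the only option that can switch activity off on day two and restore it on day three. Save the mice for confirmation. I'd skip the siRNA, because knockdown in primary B cells is unreliable and too slow for that window.

1. Spend the first two weeks finding a working dose in wild-type cells. Serum binding can shift potency considerably, although 99% in plasma doesn't mean 99% in 10% FBS. Try threefold steps from about 30 nM to 10 µM in your usual medium, measuring viability and a direct readout of target activity. Keep one serum lot and DMSO at or below 0.1%.

2. In weeks three and four, treat from 48 to 72 hours, wash three times in serum-containing medium, and replate with fresh stimuli. Confirm that activity returns. Include identically washed vehicle controls, continuous treatment and an earlier window, using at least three mice. Read IgE, IgG1 and a division dye on day four, so you can distinguish reduced switching from slower growth.

3. By week five, confirm genetically with 4-hydroxytamoxifen in culture, splitting each spleen between drug and vehicle. Pilot one mouse at 100 nM to 1 µM, then use the other three. Protein loss usually takes a day or two, so start on day zero or one and follow it by blot. Include CreERT2-only cells if available, since Cre activation can itself impair proliferation.

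I'd allow roughly $150 for 4-hydroxytamoxifen (plain tamoxifen won't substitute in culture) and $400 for readout reagents, keeping the rest in reserve.

If the inhibitor doesn't hit its target at a tolerable dose, try 2% serum during the pulse, with vehicle controls in both low and full serum. FBS supplies glucocorticoids that support IgE switching with IL-4 and anti-CD40, so cutting serum may itself lower IgE while IgG1 looks normal. If it does, add corticosterone equally to drug and vehicle wells during the pulse, starting at 100 ng/mL and adjusting until vehicle IgE matches full serum.

If the inhibitor still fails, or the protein's role is noncatalytic, make deletion your main experiment. It's permanent, so you'd be testing a requirement from about day two onward.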